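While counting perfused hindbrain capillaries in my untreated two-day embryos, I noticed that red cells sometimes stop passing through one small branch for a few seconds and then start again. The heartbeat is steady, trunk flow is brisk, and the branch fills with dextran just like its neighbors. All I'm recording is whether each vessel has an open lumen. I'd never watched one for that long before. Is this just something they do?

Yes, that's normal. At two days, the smallest hindbrain vessels are barely wide enough for a red cell, and cells tend to take the faster branch at each fork. A small pressure shift or a cell briefly lodged at the entrance can leave one branch without red cells for a few seconds. With a steady heartbeat and brisk trunk flow, there's nothing to fix.

Score that branch as open. It fills with dextran and passes cells, so it has a lumen. Use continuous dextran filling as your criterion throughout, since going by red cells alone would miss some open vessels, and carry on counting.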